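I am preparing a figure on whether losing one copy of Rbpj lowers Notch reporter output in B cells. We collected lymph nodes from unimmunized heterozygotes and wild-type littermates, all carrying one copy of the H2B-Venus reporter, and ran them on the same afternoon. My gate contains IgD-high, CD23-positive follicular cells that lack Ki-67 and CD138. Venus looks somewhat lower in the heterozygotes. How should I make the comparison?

A hurried verdict that differentiation explains the dimming would throw away a usable measurement. That worry applies to developing plasmablasts, which are Venus-low more often than equally divided neighbors, and to marginal zone cells, whose dim half still expresses abundant Hes1. Your gate holds only resting follicular cells, which keep their reporter, so the standard comparison is appropriate. Take one median per mouse, remove autofluorescence using a nontransgenic control, and compare genotypes with animals as the replicates. If the shift is consistent, report it as reduced Notch reporter output.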